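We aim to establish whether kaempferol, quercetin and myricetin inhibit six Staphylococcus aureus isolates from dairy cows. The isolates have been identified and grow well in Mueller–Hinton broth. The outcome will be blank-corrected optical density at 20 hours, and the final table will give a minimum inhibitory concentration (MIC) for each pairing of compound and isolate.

Each pairing will be tested in twofold steps across 8–512 µg/mL, and every well will be scored. A high-dose prescreen could mislead, because some flavonols permit growth at just two to four times their MIC, while others act only at high concentrations. We will tabulate the lowest concentration that reproducibly prevents growth and note any growth above it. "MIC > 512" will require growth throughout the series. Because published findings are inconsistent, we will check for such windows in each isolate and confirm them on a second plate.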